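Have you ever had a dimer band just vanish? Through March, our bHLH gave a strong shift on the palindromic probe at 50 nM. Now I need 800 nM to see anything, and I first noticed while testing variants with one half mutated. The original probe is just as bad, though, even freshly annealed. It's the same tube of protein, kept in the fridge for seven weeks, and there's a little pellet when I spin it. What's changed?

Your protein has most likely aggregated during seven weeks in the fridge. The pellet and the roughly 16-fold loss on a freshly annealed original probe both suggest that little active dimer remains.

- Aggregation is the main suspect. Spin hard for ten minutes in the cold, then run supernatant and pellet on SDS-PAGE. Substantial protein in the pellet means you need a new prep.
- Proteolysis could have clipped the basic region. Look for smaller bands on the same gel, and add protease inhibitors next time.
- Oxidation is possible if there are cysteines, since DTT will not last that long. Give a sample 5 mM fresh DTT for 30 minutes and retest.

The deciding experiment is a 10 to 800 nM titration of old protein beside a frozen aliquot or new prep, using the palindromic probe. If both fail, remake the binding and running buffers and check the competitor DNA concentration.

Snap-freeze the next batch in single-use aliquots with 10% glycerol and fresh reductant, and store them at minus 80 °C. Repeat the half-site variants with that batch, keeping the palindrome on every gel, because their weak binding may only have reflected the failing protein.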